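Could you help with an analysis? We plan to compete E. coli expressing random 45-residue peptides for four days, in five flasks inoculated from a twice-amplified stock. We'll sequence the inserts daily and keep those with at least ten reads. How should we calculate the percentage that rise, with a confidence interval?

Start with your denominator, which will be drawn from material that has been copied. Copying makes slightly altered descendants, and counting those separately gives one original many votes.

Here the originals are your founding inserts, whose mutants can clear ten reads and turn up in all five flasks. One family can supply a fifth of the sequences. If it wins, your percentage is too high, and if it loses, too low. Either way, the interval is too narrow.

So count families. Compute pairwise residue mismatches, including the constant flanks, and expect unrelated peptides to differ at about 42 positions. Run single-linkage clustering over a range of cutoffs, and choose one where membership is stable. Represent each family by the member whose fitness has the smallest standard error, even if another is fitter. Divide the significantly rising representatives by the number of families, base the interval on those counts, and report both sequence and family totals.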